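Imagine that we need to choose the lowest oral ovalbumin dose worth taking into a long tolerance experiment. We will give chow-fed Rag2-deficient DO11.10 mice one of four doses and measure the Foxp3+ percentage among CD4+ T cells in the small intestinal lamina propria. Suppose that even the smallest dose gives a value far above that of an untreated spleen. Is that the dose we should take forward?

First add a zero-dose group on the same chow, and sample its lamina propria. Without any ovalbumin, these mice can have a higher Treg percentage among gut CD4+ cells than wild-type mice, despite having none in the thymus and hardly any in the spleen. Against a spleen, then, even a useless dose could look effective. Not every lab sees the same thing, so compare gut and spleen in your own untreated animals. Then subtract the zero-dose gut value from each dose's result, and advance the lowest dose that gives a clear increase.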